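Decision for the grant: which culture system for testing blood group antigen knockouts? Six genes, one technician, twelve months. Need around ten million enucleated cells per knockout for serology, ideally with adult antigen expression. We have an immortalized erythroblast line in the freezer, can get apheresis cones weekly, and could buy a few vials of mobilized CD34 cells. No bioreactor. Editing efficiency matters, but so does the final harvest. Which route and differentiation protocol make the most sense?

I'd use CD34 cells from the cones, edited with Cas9 ribonucleoprotein. They give adult antigen expression and usually enucleate far better than immortalized lines. Buy two mobilized vials as backup, and type donors first to confirm they carry your antigens.

Allow about 500,000 cells per knockout, banking isolations as needed. Nucleofect on day 2 or 3 with two or three guides per gene, aiming for over 80% knockout. Even 1,000-fold expansion, 40% enucleation and 30% filter recovery would give 60 million reticulocytes, from under a litre in flasks.

Use IMDM with 3% AB serum, 2% plasma, 3 U/mL EPO, 3 U/mL heparin, 10 µg/mL insulin and 200 µg/mL holo-transferrin. Include 10 ng/mL SCF until day 11 and 1 ng/mL IL-3 until day 8. From day 11, raise transferrin to 500 µg/mL, then harvest through a leukoreduction filter around day 18 to 21.

Residual positive cells can cause mixed-field agglutination, so check by flow and deplete them magnetically if necessary. Spend three months piloting one gene, then run pairs alongside donor-matched controls, with two or three donors each. IMDM can limit enucleation, so in the pilot, move half the cells to human plasma-like medium (HPLM) from day 11 with the same supplements. Keep whichever gives more reticulocytes per cell seeded, checking antigen expression too.

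The line is useful for screening guides. I'd use it for production only if you need clonal nulls or combined knockouts, and a pilot confirms adequate enucleation and antigen expression.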